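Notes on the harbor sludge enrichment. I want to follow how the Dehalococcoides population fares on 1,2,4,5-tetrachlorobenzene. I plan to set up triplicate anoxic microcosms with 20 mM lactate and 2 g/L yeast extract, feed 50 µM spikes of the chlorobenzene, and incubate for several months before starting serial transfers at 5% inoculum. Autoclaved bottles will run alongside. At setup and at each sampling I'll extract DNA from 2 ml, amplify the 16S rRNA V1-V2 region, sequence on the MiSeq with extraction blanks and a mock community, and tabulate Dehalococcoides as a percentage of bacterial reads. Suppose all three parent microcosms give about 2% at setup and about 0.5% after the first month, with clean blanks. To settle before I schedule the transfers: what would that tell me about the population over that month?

Suppose I concluded that Dehalococcoides was dying, changed the transfers, and later found it had been growing all along. Where would I have gone wrong? The blanks check contamination, the mock community checks proportions, and the autoclaved bottles check abiotic loss. None of them tells me how many bacteria make up the total that I am dividing by.

To turn 2% into 0.5% with no loss of Dehalococcoides, total bacterial 16S copies need only rise fourfold. The bottles contain about 1.8 g/L lactate and 2 g/L yeast extract, which could support very roughly 0.1–0.3 g/L of new biomass, or several hundred million to a billion cells per ml. Fermenters and any sulfate reducers would produce that within days to weeks. Many also carry several 16S copies, whereas Dehalococcoides carries one. If the slurry starts at around a hundred million cells per ml, a fourfold rise is easy. A much denser sludge would blunt it, but I haven't measured that.

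On the other side, a 50 µM spike losing one or two chlorines, at roughly 10^14 cells per mole of chloride, supports only about five to ten million Dehalococcoides per ml. In my example, they could grow from two million to five million while the total rose to a billion, and I would see exactly this fall from 2% to 0.5%. All three bottles would agree because they received the same feed.

So I would know only that their share of reads fell fourfold. Dilution by other growth is the likeliest cause, and their own numbers could have risen, held or fallen. I'll run Dehalococcoides-specific qPCR on the same extracts, as copies per ml of culture with a check on recovery and inhibition, and measure tri- and dichlorobenzene formation against the autoclaved bottles. I'll schedule the transfers from those results.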